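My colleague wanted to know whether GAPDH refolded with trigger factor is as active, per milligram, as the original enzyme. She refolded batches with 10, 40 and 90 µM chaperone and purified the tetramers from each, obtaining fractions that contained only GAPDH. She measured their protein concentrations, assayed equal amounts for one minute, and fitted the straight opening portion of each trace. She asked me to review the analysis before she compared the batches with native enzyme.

Her initial rates are the right measurement. Early slopes become misleading when a refolding mixture brings chaperone and nearly folded, unassembled subunits into the assay. Rebinding then competes with assembly, activity climbs for many minutes, and the shortfall worsens with more chaperone. Measuring yield in such a mixture requires a long recording and a fit to the steepest linear part.

Here, the material entering the cuvette is purified tetramer. Its subunits have already assembled, and no trigger factor remains to capture anything. The concentration used during refolding therefore gives no reason to expect a lag, which agrees with the straight starts of her traces. Recording for an hour would mainly add slowing from substrate use and product buildup.

She should subtract the blank from each initial slope at 340 nm, then divide by the path length and NADH's extinction coefficient, 6.22 per mM per cm. Multiplying by assay volume and dividing by enzyme mass gives specific activity. She can compare those values directly with the native enzyme, as planned.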